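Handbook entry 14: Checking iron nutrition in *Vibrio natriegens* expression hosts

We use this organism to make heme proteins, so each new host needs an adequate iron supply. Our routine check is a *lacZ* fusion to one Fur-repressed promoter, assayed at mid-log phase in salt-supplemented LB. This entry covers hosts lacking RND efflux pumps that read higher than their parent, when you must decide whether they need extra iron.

Fur-repressed promoters can also obey other regulators. In efflux-deficient *V. cholerae* in LB, the envelope stress regulator CpxR raises *hutA* while other Fur targets stay flat.

1. Identify your promoter's regulators, because species differ.
2. Calculate mutant-to-parent ratios for three Fur-controlled operons, because shortage should raise them together.
3. Repeat with *cpxR* deleted from both strains. A lone increase that vanishes indicates Cpx, while a shared, persistent increase supports shortage.
4. Do not rely on adding iron or removing siderophore synthesis, because either can silence Cpx.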